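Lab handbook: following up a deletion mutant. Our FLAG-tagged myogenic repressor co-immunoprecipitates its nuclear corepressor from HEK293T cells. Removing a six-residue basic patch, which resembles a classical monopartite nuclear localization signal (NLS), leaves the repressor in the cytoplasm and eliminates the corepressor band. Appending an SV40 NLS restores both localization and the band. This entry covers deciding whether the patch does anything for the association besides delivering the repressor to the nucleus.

1. Record the binding role as unresolved. The appended NLS might replace the patch in binding, even from a distant site.
2. Starting from wild type, change only the third residue of the four-residue NLS core, because importin depends mainly on the other three. Make an alanine and a milder variant, adding no NLS.
3. Image both, since only nuclear mutants are informative.
4. Repeat the co-IP alongside wild type and the deletion. Lost association implicates the patch beyond import. Retained association shows only that this position tolerates those changes.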